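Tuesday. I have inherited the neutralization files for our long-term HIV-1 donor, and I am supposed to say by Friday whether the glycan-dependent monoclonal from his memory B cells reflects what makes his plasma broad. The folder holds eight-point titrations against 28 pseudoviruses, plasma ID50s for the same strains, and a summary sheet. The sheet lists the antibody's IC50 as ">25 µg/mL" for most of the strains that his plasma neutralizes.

My first impulse is to count IC50s and call this a minor specificity. But ">25" could mean no activity, a curve still climbing, or a curve that settles at 35% because only part of the virus population is susceptible. In that last case I would be labeling a recognized strain resistant, and more antibody would never fix it. I need the curves before anything else.

I'll fit y = T/[1 + (m/c)^h], where c is concentration, m the midpoint and h the slope, letting the plateau T float. If the responding curves approach 100%, I can keep the sheet. If several settle around 50% or lower, I'll rescore all 28 strains at IC20 = m × [20/(T − 20)]^(1/h). That is 20% absolute inhibition, so I must avoid any software option that gives a fifth of the plateau. A strain counts only if T exceeds 20 and inhibition rises with dose, reproducibly reaching 20% by 25 µg/mL.

Could 20% be noise? The cutoff rests on little evidence, so I need an irrelevant antibody on the same strains at the same doses, giving no IC20s. I also need some weak neutralizers, which shouldn't suddenly look broad. If noise carries the controls over the line, I'll lift it above their scatter, without consulting the plasma results.

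Then I'll compare my sensitive strains with those having plasma ID50 above 100, and compute Spearman's correlation of IC20 against ID50, tying resistant strains at the weakest rank. A shared target predicts good overlap and a strongly negative coefficient. For independent confirmation, epitope mutants that resist the antibody should lose plasma sensitivity too.

Friday's report needs each strain's maximum inhibition and breadth at IC20, IC50 and IC80. Even with agreement, I can claim only shared specificity. An antibody stuck below half cannot generate an ID50, though stronger clonal relatives might, and IC20 breadth doesn't establish protection.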